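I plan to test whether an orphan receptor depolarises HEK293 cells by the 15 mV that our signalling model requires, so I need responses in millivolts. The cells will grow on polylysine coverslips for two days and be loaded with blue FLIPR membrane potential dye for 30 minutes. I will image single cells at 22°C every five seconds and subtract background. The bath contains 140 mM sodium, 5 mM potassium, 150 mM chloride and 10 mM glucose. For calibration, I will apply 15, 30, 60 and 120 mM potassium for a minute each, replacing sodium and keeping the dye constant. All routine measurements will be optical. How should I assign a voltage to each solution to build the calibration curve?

My first thought is to assign each solution its potassium Nernst potential, but that requires potassium to dominate the membrane conductance. HEK293 cells have small potassium currents competing with chloride and cation leaks, and usually rest well positive of the potassium equilibrium potential.

Could the differences still be right, even if the absolute voltages are wrong? At 22°C, going from 5 to 15 mM predicts 58.5 × log10(15/5) ≈ 28 mV. If potassium carried, for illustration, a third of the conductance, the real step would be roughly 28/3 ≈ 9 mV. A true 5 mV receptor response would then read as 5 × 3 = 15 mV, falsely confirming your model.

I could use the Goldman equation, but I would be guessing the permeabilities and internal chloride. Nor need they stay fixed: depolarisation opens endogenous potassium channels, and chloride can redistribute. Extra potassium may also stimulate the sodium pump, slightly opposing the smallest step. The 120 mM solution should bring the cells near zero, but one anchor cannot give me a slope.

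I am less worried about the optics. The dye concentration is constant, and this dye responds within seconds, so a minute should suffice. Replacing sodium preserves osmolarity. Those features make the fluorescence reproducible, but leave its voltage unknown. Since only the routine measurements must be optical, I can supply that voltage with a one-off electrical calibration.

I would therefore assign each solution, including the 5 mM bath, the voltage measured by gramicidin perforated-patch current clamp, which preserves internal chloride. Use about ten receptor-expressing cells on sister coverslips, with identical dye loading, temperature and timing, imaging as you record. Plot fluorescence relative to baseline against measured voltage change, and use that curve for the optical experiments.

I am confident that Nernst values are unsafe here, and I expect the measured steps to be smaller, especially at low potassium, though I cannot say by how much. My one precaution is to accept only cells whose fluorescence stays steady through sealing and perforation, because seal leak could depolarise such small cells.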